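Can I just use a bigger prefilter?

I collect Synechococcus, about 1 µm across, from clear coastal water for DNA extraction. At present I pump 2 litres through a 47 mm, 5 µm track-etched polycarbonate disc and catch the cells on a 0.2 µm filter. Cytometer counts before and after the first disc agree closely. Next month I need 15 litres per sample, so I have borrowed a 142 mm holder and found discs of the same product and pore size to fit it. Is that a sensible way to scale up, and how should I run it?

Best answer: Yes, keep the 5 µm rating and use the larger disc.

Scaling up causes trouble when people swap a membrane for a fibrous cartridge. Fibres catch small cells within the thickness of the material, so even a cartridge rated at 20 µm can remove a substantial share of 1 µm cells. Your new discs are the same track-etched product, a thin film with discrete holes. You are adding no fibrous layer, so you have no reason to choose a coarser rating or screen other products.

Treat this as ordinary scaling by area.

1. Work out the loading. Area rises with the square of diameter, and (142/47)² is about 9. Your 2 litres therefore correspond to roughly 18 litres on the larger disc, which covers the 15 you need. Use the exposed areas listed for the holders if you want a closer figure.
2. Enlarge the 0.2 µm collection filter in proportion, or divide the water among several, so that it does not become the bottleneck.
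3. Clean and rinse the holder and tubing. Lay the disc flat on its support with forceps, and check that the seal is seated.
4. Start the pump slowly with the vent open. Close the vent when the air has gone, so that water reaches the whole surface.
5. Mix the sample gently and filter it at the low pressure you already use. If the flow drops sharply, as it may during a bloom, replace the disc instead of pumping harder.
6. Take your usual cytometry samples before and after the prefilter, and record the volume processed.
7. Freeze the collection filter promptly, following your existing DNA protocol.

With the same membrane and slightly less water per unit area, you can expect essentially the same size fraction as before.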